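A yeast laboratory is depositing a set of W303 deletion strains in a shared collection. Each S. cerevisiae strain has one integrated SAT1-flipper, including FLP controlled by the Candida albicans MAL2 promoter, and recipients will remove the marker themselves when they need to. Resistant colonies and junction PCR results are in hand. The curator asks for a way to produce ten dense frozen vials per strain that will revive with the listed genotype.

The useful content of a vial equals the cells harvested multiplied by the fraction retaining the cassette. Nourseothricin broth lowers the first factor, because these strains grow poorly in it. Plain broth threatens the second, because MAL2 leaks even on glucose and cells that excise can multiply. Selective agar permits growth while selecting for retention.

It follows that each clone should be patched on YPD agar with 10 or 75 µg/mL nourseothricin, at a dose that blocks the parent. Grow enough patches for one to two days at 28–30 °C, scrape into 15% glycerol, store at −80 °C, and revive on selective agar.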